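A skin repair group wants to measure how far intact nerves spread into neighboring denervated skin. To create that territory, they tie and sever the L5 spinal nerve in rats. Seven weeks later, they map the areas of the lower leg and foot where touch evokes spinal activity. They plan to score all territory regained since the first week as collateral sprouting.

Touch evokes activity through any connected axon. L5 can bypass its ligature as a translucent strand, with earliest arrival in days approximately equal to distance divided by 4 mm/day. For 100 mm, that is 25 days, well short of seven weeks. Thus regained territory may combine spared and regenerated supply.

To isolate the spared part, map, re-cut the stump and all regrowth at the original injury, and map again. Confirm that sciatic stimulation no longer activates the L5 root. Credit only persisting territory to intact nerves, noting that re-cutting could also alter spinal excitability.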